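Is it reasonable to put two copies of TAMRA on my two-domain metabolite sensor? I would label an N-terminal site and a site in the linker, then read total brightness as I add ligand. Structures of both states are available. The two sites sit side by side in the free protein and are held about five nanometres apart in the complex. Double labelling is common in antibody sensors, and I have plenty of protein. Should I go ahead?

Yes, go ahead. A second dye can hurt when the dyes quench each other both with and without ligand. That risk is why sensors relying on tryptophan quenching usually start with one N-terminal dye beside the domain richer in tryptophan.

Your structures show that binding pulls the sites well beyond contact range, so contact quenching between the dyes should be released and contribute to your signal. Label both sites, measure brightness without ligand and at saturation alongside a solvent control, and titrate to confirm that the response levels off.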